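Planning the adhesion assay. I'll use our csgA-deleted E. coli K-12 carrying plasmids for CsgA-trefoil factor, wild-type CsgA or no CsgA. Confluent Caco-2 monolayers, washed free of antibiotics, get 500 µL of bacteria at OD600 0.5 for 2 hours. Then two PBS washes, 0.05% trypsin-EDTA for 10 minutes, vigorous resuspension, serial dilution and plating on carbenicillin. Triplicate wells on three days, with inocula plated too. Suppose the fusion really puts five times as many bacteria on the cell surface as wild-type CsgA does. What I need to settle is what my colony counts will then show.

The obvious expectation is about five times as many colonies from the fusion wells as from wild-type CsgA, once each is normalised to its plated inoculum. The washes remove unbound bacteria, and this mild trypsin treatment releases the monolayer while leaving E. coli viable.

Any bacteria inside the Caco-2 cells would also survive washing and could form colonies, so could they distort the ratio? They would have to be a sizeable share of the total. K-12 is essentially noninvasive, confluent Caco-2 cells are poorly phagocytic, and the exposure is only two hours. Curli can promote some uptake, but I would expect roughly a few percent of cell-associated bacteria at most. Even if uptake added 10% to the fusion count and nothing to wild type, the ratio would only move from 5 to 5.5, which is within ordinary plating scatter. Equal proportional uptake would cancel altogether.

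The straightforward reading holds. My counts should show roughly fivefold more CFU for the fusion than for wild-type CsgA, reflecting surface adhesion, with the no-CsgA strain giving the background binding.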